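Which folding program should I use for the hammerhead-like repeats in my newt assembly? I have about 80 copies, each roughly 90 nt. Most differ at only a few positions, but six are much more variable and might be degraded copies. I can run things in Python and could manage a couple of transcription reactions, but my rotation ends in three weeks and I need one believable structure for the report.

Use RNAalifold from ViennaRNA, which has Python bindings, and check it against the published newt hammerhead.

1. Set aside the six variable copies, remove duplicates, align the rest with MAFFT and fold with the defaults. Such similar copies provide little covariation evidence.

2. Search both strands against Rfam's hammerhead models with Infernal to locate the catalytic core and three helices. Trust that assignment if RNAalifold disagrees, and restore variable copies only if those features are intact.

3. Draw one real, typical copy in forna or VARNA.

4. If time permits, transcribe it alongside an inactive core mutant and check cleavage on a denaturing gel. Order tandem dimer templates now, since newt hammerheads can cleave poorly as monomers and repeats can delay synthesis.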